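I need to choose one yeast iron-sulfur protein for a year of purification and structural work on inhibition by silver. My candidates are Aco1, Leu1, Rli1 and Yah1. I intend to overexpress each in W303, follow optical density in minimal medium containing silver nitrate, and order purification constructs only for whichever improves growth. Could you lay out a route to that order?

A quick pick from that screen could send you off to purify a pathway neighbor while the real target sits among your rejects. With copper, your design would miss Yah1. Overexpressing it does nothing detectable for W303, although reducing its function makes W303 sensitive. It does protect BY4741, thanks to that strain's Hap1 mutation, and restoring HAP1 suppresses the effect. Silver may or may not show the same dependence, so use both hosts before committing a year.

1. Put all four genes into a high-copy vector such as pCM190. Transform W303 and BY4741 with each, and with empty vector. This pairing is the most important change.

2. Leave SOD2 and the methionine sulfoxide reductases functional. In BY4741 under copper, loss of the former makes additional Yah1 a liability, and loss of the latter cancels its benefit.

3. Grow the cells without doxycycline in supplemented yeast nitrogen base with 2% glucose. Check your handling by confirming that Yah1 protects BY4741 at about 0.6–1.1 mM copper nitrate.

4. Titrate silver afresh in each host until the vector control is moderately slowed. Hold the medium constant, since chloride affects how much silver stays dissolved.

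5. Using independent transformants, calculate treated growth rate as a fraction of untreated, and compare each candidate with its own host's vector control.

6. For every candidate that fails to rescue, test a partial loss-of-function allele in W303 at a silver dose that scarcely touches the parent. Added sensitivity keeps that protein in contention.

7. Take everything that rescues in either host, or sensitizes when weakened, and measure its activity or cluster content after treating cells with silver. Allow for changes in protein abundance.

Hold the order until then, and place it for the protein with both genetic support and measurable damage.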